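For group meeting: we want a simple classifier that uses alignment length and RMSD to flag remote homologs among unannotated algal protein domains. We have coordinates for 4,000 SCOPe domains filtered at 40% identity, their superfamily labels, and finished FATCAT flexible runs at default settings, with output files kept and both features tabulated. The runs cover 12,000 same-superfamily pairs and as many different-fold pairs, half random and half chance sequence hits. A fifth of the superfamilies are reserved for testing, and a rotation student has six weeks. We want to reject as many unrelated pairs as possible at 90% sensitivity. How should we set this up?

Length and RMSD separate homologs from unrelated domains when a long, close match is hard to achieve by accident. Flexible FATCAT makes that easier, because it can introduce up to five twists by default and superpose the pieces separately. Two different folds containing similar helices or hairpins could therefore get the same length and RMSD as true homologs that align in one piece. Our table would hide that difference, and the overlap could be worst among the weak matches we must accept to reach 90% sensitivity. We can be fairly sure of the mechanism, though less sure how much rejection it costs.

It helps to ask what really distinguishes two folds, and whether our measurement still contains it. Folds share helices and hairpins but arrange them differently, and moving each piece separately erases that difference. The number of twists says that pieces moved without saying how far. One rigid fit over the same matched residues would put that distance back into the RMSD, while keeping the flexible search's ability to find corresponding residues in distorted relatives.

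We will have the student read the residue pairs from the saved outputs, take their Cα positions from the original coordinates, and fit one rotation and translation to all of them. No poorly fitting pairs will be trimmed, because they carry the signal. That RMSD and alignment length go into a logistic regression, with the 90% sensitivity threshold set on training superfamilies. Since true homologs with large hinge motions may score worse, we will compare it with the flexible-RMSD model on the reserved superfamilies, treating random pairs and chance sequence hits separately.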